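Dear Student,

When cells must display a signal to be counted, the sickest can drop out of the count. Consider mice that develop deposits of the protein synuclein. Deposits are customarily recognised by a phosphate tag, but some lack it, and these often sit in dying cells. Nobody knows why. Insisting on the tag understates death, so deposits are better found by shape and checked for the tag afterwards. Keep that in mind as we turn to your project.

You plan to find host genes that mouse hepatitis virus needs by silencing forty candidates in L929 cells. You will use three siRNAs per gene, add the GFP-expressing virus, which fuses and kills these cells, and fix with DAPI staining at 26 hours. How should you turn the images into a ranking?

GFP is your equivalent of the phosphate tag, although here we know why it goes missing. It peaks at around 20–24 hours, and then the cells rapidly die and lose it. Some syncytia stay attached, so a green-only score calls their nuclei uninfected. Your non-targeting controls will probably suffer most, and a knockdown that slows infection could look just as green as they do. You would discard a real hit.

Shape can help you too, but you must take it from the nuclear stain. Identify syncytia from DAPI alone by merging closely spaced nuclei and keeping the large clusters. Adjust the cutoffs until they recover hand-marked syncytia, dark ones included, and almost nothing in equally dense uninfected wells. Run a pilot time course and move fixation to the peak or just before it. Then rank your genes with syncytia, GFP area and cell number side by side.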